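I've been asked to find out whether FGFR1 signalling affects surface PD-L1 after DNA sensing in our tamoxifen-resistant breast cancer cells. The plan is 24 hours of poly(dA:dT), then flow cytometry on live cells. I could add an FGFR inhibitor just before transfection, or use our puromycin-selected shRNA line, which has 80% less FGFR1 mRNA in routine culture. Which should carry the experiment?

That 80% describes cells I won't be analysing. Whenever a challenge follows validation, it may weaken the intervention, leaving me comparing two nearly identical populations. If FGFR1 recovered overnight, overlapping PD-L1 histograms could persuade me to drop a real regulator.

And poly(dA:dT) can restore shRNA-silenced FGFR1 mRNA, partly or entirely, within 24 hours. Control cells need show no change, so they wouldn't warn me. Nobody knows why it happens, or whether the protein follows.

I'll lead with the inhibitor, which doesn't rely on RNA interference, remembering that it may hit other FGFRs too. If I include the hairpin for specificity, I'll save cells from all four mock and stimulated groups at harvest and measure FGFR1. Should it rebound, I'll treat a negative hairpin result as inconclusive and use a knockout instead.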